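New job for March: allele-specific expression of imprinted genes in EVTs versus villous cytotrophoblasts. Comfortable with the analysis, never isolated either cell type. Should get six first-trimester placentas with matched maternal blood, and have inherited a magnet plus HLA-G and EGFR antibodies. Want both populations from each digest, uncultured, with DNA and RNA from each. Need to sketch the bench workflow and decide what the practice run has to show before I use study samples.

I'd select HLA-G-positive EVTs first, then take EGFR-positive cytotrophoblasts from the flow-through. Above all, the practice run must show negligible maternal contamination, which can mimic maternal expression or loss of imprinting.

Freeze maternal buffy coat and a clean villus for genotyping. Within a few hours of collection, wash the placenta, remove decidua and clots, and scrape the villi from the membrane, keeping the EVT-rich tips. Start with 0.2% trypsin, 0.02% EDTA for ten minutes at 37°C, quench with serum, and redigest the remainder in 1 mg/mL collagenase with DNase I. Filter at 70 µm and remove red cells over Ficoll.

Block Fc receptors, label with HLA-G for 20 minutes in the cold, wash, and add beads matching your antibody and magnet. Run the positive fraction over two columns, and clear remaining EVTs from the flow-through before EGFR selection.

Inspect an aliquot of each HLA-G eluate by bright field with Hoechst. Syncytiotrophoblast fragments stain weakly for HLA-G and may persist through both columns, each adding several cells' worth of RNA. Remove these large multinucleated bodies from the small mononucleated EVTs with a micropipette. If there are too many, trial a strainer around 20 µm, checking for EVT loss. Keep aliquots for flow, then lyse immediately in RLT Plus for AllPrep Micro extraction, using the Mini kit above 500,000 cells.

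Practise on tissue of similar gestation, ideally twice. I'd require 85% viability, 90% purity using non-competing antibody clones, and under 2% CD45-positive or vimentin-positive cells. Flow can miss syncytial fragments, so aim for none among about 600 objects by microscopy. By qPCR, HLA-G and ITGA5 should separate cleanly from TP63 and ITGA6, with little CGB from syncytial debris. Aim for 100 ng RNA with RIN above 7 and 50 ng DNA per fraction.

Sequence the practice samples too. At SNPs where the mother is heterozygous and the fetus homozygous, twice the non-fetal allele fraction estimates maternal contribution. Aim below 2% in both DNA and RNA, and confirm that PEG10 is paternally expressed where informative.

If purity fails, switch to FACS with viability and CD45 exclusion. If only yield fails, use low-input, full-length libraries rather than pooling donors. Genotype early, since six placentas will leave some genes uninformative.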